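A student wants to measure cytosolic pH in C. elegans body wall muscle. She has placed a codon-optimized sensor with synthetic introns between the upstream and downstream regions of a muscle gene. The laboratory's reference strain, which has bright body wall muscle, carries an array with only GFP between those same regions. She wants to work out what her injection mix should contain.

A reporter's pattern comes from the regulatory DNA it carries, so a new construct risks losing that pattern when it omits some of that DNA. This happens with glb-12, whose flanks need native introns for somatic gonad expression. Synthetic introns do not substitute, but co-injected native intron fragments at 2–6 ng/µL each do.

Here, the reference contains no native introns, so the flanks already suffice. It follows that she should inject normally, using 50 ng/µL sensor plus a marker, and measure animals with clear muscle expression.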